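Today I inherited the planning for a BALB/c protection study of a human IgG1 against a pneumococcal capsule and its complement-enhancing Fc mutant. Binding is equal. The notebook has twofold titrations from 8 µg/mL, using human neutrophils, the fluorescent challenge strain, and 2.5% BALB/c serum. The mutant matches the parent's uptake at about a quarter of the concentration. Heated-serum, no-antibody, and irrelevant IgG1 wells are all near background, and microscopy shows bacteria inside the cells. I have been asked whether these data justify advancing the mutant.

Is there any reason to discount this lead? I would worry if it had been measured only with human complement. A wild-type IgG1 can look almost inactive there yet drive phagocytosis in mouse serum and protect mice, which makes the mutant seem further ahead than it will be in animals.

These curves were made in BALB/c serum, and BALB/c mice will receive the antibodies. The parent has therefore already been measured with the recipient's complement. The human neutrophils are no reason to repeat the work, since they function with 2.5% mouse serum, and the heated wells support complement dependence.

I can read the curves as they stand. Parent concentration divided by mutant concentration at equal uptake is about four, and that is enough to advance the mutant without another screen.

I will write the ordinary protocol, with the mutant, the parent at the same dose and three times higher, and an irrelevant IgG1. An uptake ratio does not establish a protective dose, so bacteremia and survival, analyzed by sex, will provide that information. My answer is that we should go ahead.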